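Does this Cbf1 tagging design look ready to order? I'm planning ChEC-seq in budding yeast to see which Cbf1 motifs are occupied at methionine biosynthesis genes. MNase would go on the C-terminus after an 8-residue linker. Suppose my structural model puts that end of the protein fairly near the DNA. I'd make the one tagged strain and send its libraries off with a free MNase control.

Order the standard 33-residue version, with its triple FLAG tag intact, and treat the short one as optional. Tolerance of eight residues depends on the factor. Abf1 and Reb1 give essentially unchanged patterns, while hands-on experience says to expect no detectable cutting from Rap1. Nobody has shown that distance from DNA explains the difference, so your model cannot clear Cbf1.

If you still want the short fusion, make both and verify them by sequencing. Permeabilise them and the free MNase strain in 0.1% digitonin for 5 minutes at 30°C. Run DNA on a gel from samples taken before and 2.5 minutes after adding 2 mM calcium chloride.

If both fusions smear more than free MNase, you can sequence either. If just one does, take that one. If neither does, check expression, permeabilisation and longer digestion, and then try tagging the N-terminus.

Skipping this could leave you mistaking a fusion that doesn't cut for unoccupied motifs. If you can make only one strain, make the 33-residue one.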